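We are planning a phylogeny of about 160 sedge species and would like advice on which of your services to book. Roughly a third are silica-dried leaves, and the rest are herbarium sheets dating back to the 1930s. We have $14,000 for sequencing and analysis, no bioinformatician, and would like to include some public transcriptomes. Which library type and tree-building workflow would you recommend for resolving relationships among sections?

I'd book target capture with Angiosperms353, plus an analysis package covering assembly through to the species tree. Capture tolerates degraded herbarium DNA, and the same genes can be extracted from public transcriptomes. A sedge-specific kit is worth considering if close species relationships become the priority, but RADseq combines poorly with transcriptomes, and genome skimming yields mainly plastid and ribosomal data.

Request dual-indexed, low-input libraries, with no shearing of degraded extracts, and roughly 2 to 3 million 150 bp read pairs per sample. Herbarium and silica libraries should go into separate capture pools so the good samples don't swamp the poor ones.

For analysis, ask for HybPiper with the mega353 target file, paralog screening, MAFFT, light trimming, IQ-TREE gene trees and ASTRAL, with a concatenated tree for comparison. Use exons when including transcriptomes, and add flanking introns in a second, capture-only analysis. Have the reads, alignments, scripts and methods text delivered too.

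As a planning target, $55 to $70 per sample totals $8,800 to $11,200, leaving $2,800 to $5,200 for analysis and repeats. You'll need a quote confirming prices, available services and whether extraction is included. If it runs over, reduce sampling within large sections.

Pilot 8 to 12 samples first, including your oldest sheets, and request destructive sampling permission early.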